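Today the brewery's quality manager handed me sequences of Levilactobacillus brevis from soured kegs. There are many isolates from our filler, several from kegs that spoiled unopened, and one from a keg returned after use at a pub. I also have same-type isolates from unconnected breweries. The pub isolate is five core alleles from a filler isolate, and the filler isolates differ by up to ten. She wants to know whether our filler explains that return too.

The natural first move is to set an allele cutoff, draw a UPGMA dendrogram and blame the filler. But the pub could have acquired this lineage elsewhere, and its isolate could still be closer to ours than ours are to each other. UPGMA would offer little protection, since it treats every branch as changing equally fast.

I need to see ancestry. I will merge assembly-based and assembly-free calls, skip missing loci pair by pair, and make a neighbor-joining tree, which tolerates uneven rates. The other breweries' isolates go in as controls, with a somewhat more distant strain as the root.

If the return nests within the clade of filler and unopened-keg isolates, I will provisionally count it as ours. If it branches outside, I will list the variants separating it from all of them. Either answer needs whole-genome MLST or SNP confirmation and a look at the filling records.

I am borrowing from sparse Listeria evidence, so I will withhold a verdict if the controls land inside our clade.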